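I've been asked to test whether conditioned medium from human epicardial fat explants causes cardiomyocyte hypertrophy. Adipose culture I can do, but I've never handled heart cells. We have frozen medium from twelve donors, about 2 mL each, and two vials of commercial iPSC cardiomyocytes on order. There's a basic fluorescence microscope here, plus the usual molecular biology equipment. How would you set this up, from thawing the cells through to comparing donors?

Make qPCR your main readout, since these cells can activate hypertrophic genes without looking bigger.

Thaw one vial following the supplier's protocol, pipetting gently, and seed about 15,000 cells per well in fibronectin-coated 96-well plates. Allow a week's recovery, then 24 hours without serum.

Pilot pooled conditioned medium at 10%, 25% and 50% against matching unconditioned medium, with endothelin-1 and bryostatin-1 (10 nM each) as strong and moderate positive controls. Check RNA yield. Aliquot samples at first thaw.

Use the second vial to compare donors at the highest nontoxic concentration, in randomized inner wells. Triplicates for both imaging and RNA need at most 300 µL per donor at 100 µL per well.

Measure NPPA and NPPB against two reference genes at 24 hours. Transcripts alone don't prove growth, so at 48 hours stain for alpha-actinin and nuclei, and measure area and intensity in about 100 cells per well, blind, in Fiji. Treat each donor as one replicate, accounting for explant mass per mL.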